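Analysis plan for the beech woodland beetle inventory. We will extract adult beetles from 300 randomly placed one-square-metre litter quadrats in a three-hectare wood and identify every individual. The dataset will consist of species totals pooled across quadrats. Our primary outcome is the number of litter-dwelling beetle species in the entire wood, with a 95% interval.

After checking logseries fit, we will solve s = α ln(1 + n/α) using the observed species (s) and individuals (n). Projected richness is S = α ln(1 + N/α), where N = 100n.

Fisher's species-count variance, approximately α ln 2, will not be used. It disregards our 1% coverage, understating the standard error roughly three- to fivefold. We will instead compute

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x),

with U = S − s, x = n/(n + α) and X = N/(N + α). We will report S ± 1.96√Var(S), conditional on the logseries holding throughout the wood and excluding clumping.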